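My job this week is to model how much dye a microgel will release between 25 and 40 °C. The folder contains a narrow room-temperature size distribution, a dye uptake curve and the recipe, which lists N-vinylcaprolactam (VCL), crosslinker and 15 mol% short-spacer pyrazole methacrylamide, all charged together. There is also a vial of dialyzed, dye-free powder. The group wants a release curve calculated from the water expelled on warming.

I must measure the powder's VCL content before modeling anything. Under batch conditions, this quick-reacting comonomer can produce nearly VCL-free particles, even with a narrow size distribution. If I assumed a shell collapsing around 32 °C, I could be predicting release from a layer that never formed. Dye uptake does not settle it, since hydrophobic particles can bind dye too.

I'll run proton NMR on m grams of dry powder in deuterated chloroform with benzyl benzoate. Comonomer moles, n, equal the standard's moles times the pyrazole-to-standard ratio of integrals per proton, using an isolated pyrazole peak above 6 ppm. With comonomer molar mass M, and ignoring crosslinker, that leaves (m − nM)/139.2 moles of VCL.

Then I'll check diameters at 20 and 50 °C. Without VCL or shrinkage, I'll report that no collapse-driven release is expected. I would request a long-spacer methacrylate version or, as a less complete fix, comonomer addition three minutes after initiation. Only measured, reversible shrinkage goes into my model.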